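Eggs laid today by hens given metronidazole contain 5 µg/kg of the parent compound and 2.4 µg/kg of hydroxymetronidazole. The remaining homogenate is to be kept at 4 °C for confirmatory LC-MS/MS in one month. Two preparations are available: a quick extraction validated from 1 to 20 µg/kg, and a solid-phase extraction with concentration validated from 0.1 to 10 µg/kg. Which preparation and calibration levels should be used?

The usual choice is the quick extraction, because both concentrations exceed its limit. However, the instrument sees only what survives until extraction, and refrigeration does not preserve these residues.

Let C be today's concentration and f the fraction surviving. The tube will hold C × f. An internal standard added then compensates only for subsequent losses, so the result is still C × f. A preparation with quantification limit L is therefore suitable only if C × f comfortably exceeds L for each compound.

For a month at 4 °C, take f as roughly 0.40 for the parent and 0.25 for the metabolite. This predicts 2 and 0.6 µg/kg, so the quick extraction would fail to quantify the metabolite.

The best remedy is to keep f near one by freezing single-use aliquots at −20 °C today, which makes the quick extraction adequate. Otherwise, use solid-phase extraction with matrix-matched levels of 0.2, 0.5, 1, 2, 5 and 8 µg/kg.

These fractions have slender support and serve only for planning. Measure your own by reassaying stored replicates against fresh standards and dividing by C.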